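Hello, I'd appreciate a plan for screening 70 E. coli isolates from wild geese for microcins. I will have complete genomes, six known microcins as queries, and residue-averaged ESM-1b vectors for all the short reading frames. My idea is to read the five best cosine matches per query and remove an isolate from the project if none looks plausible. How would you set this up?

Change the ranking before you remove any isolates. Cosine can keep a genuine microcin off those five-hit lists for every one of your queries. Use Euclidean distance instead: square the coordinate differences, add them, take the square root and sort from lowest to highest. Manhattan works too. Skip normalization, which would turn Euclidean ranking back into cosine ranking. Since outcomes vary among labs, first search a known carrier's entire genome, leaving out self-matches. If its microcin misses the top five, keep every isolate while you investigate. If it comes through, screen the goose collection.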